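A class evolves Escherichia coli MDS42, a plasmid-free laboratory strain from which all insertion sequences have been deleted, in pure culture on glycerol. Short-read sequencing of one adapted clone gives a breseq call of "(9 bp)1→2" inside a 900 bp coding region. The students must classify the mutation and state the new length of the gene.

**When can a call like this conceal something larger?**

In genomes with active insertion sequences, breseq sometimes reports a newly inserted element only as the short target duplication it creates. Reads or flanking PCR are then needed to establish the structure.

**Does that concern apply to this clone?**

It does not. MDS42 has no such elements, and a plasmid-free pure culture offers no source of them.

**How should the mutation be reported?**

Count it as a small tandem duplication, just as called. The coding region becomes 909 bp long and keeps its reading frame.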